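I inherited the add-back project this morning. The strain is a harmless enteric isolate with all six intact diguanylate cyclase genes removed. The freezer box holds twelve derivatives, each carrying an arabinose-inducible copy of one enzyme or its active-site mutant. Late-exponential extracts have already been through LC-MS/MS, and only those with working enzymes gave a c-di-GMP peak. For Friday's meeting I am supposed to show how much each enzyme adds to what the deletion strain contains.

Ordinarily I would call the mutants background, but dead cyclase can make a near-wild-type pool undetectable, inflating every apparent gain. Reports are mixed, so I must check our strain.

I'll rerun the pairs beside empty-vector wild type and empty-vector deletion strain, matching arabinose, antibiotic and growth phase. Subtracting the empty-vector deletion value from each construct gives its net effect, with nondetects kept as upper bounds. If that control contains c-di-GMP, I'll look for pseudogenes retaining a catalytic domain after a premature stop. For now, my slide will say that the baseline is undetermined.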